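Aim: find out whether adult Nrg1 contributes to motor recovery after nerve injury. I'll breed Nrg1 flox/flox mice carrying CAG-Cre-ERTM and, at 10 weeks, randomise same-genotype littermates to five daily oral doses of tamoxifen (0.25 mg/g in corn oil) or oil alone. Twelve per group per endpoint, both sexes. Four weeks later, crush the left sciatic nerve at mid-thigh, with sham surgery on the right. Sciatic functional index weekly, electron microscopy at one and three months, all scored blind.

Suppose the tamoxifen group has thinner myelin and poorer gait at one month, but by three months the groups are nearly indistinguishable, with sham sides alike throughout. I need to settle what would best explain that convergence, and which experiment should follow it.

Two groups can converge because one catches up or because the other deteriorates, so I start with the controls. They also carry CAG-Cre-ERTM, which can recombine somewhat without tamoxifen. That error would not cancel, since it makes controls more like knockouts. However, it would have to be extensive to erase the difference, and the one-month deficit shows that the groups were functionally distinct. Slow additional leak is unlikely to thin sheaths already rebuilt, since maintaining myelin depends little on NRG1.

Only one group receives tamoxifen and strong Cre activation. Could I be watching toxicity wear off? The matching sham sides argue against general nerve damage, although they cannot exclude an effect specific to repair. Still, the deficit is measured about eight weeks after dosing, and thin myelin fits the known action of NRG1 on Schwann cells, so I rank toxicity well below deletion.

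I also wonder whether axons that escaped deletion come to dominate the late measurements. With efficient recombination, that would leave fewer myelinated fibres or many large bare axons, which the existing micrographs would show. If those are also alike, escape is a poor explanation. Gait scores can plateau before repair is complete, so I give the structural recovery more weight.

My best reading is that adult Nrg1 speeds remyelination and motor recovery, while other signals eventually complete the job without it. I would next ask whether that catch-up still uses ErbB receptors. I would give deleted and control mice an ErbB2 inhibitor or vehicle from one to three months after crush, confirm deletion and receptor inhibition, and measure G-ratios, axon counts and gait. A tamoxifen-treated, Cre-positive Nrg1 wild-type arm would fit easily into this study. Blocked catch-up would point to alternative ErbB activation, whereas continued recovery would favour an ErbB-independent route.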